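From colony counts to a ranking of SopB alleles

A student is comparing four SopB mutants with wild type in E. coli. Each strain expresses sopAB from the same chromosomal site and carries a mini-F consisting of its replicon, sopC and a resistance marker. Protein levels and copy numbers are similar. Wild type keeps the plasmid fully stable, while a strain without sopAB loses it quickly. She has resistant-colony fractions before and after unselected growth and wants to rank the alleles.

Let L be the probability that a daughter of a plasmid-bearing cell inherits no plasmid. Assume that cells grow equally fast with or without it and never regain it.

After one generation, the bearing fraction is F₁ = F₀(1 − L). Every further generation multiplies it by the same factor, giving Fₙ = F₀(1 − L)^n. Rearranging yields

L = 1 − (Fₙ/F₀)^(1/n).

Obtain n by summing log₂(final cell count/initial cell count) over the passages.

Whether L reveals a weak allele depends on where the proteins are made. When the operon sits beside the centromere on the measured plasmid, substantial defects can leave L almost unchanged, and a separate protein source is needed to expose them. Here the operon is chromosomal and sopC is on the plasmid, so that masking arrangement is absent. Her controls also establish a usable range.

She can therefore analyze the counts she has. She should calculate L for each strain, rank by L(mutant)/L(wild type), and give the rate without sopAB as the ceiling. The ranking applies to her expression conditions.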